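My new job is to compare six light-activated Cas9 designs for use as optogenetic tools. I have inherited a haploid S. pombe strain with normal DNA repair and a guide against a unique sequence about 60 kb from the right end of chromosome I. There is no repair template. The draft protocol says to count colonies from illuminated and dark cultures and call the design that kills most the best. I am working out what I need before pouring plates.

First I must establish whether a cut here would kill at all. I will check for essential genes between the target and the telomere. If there are none, I will search inward, as far as the first essential gene, for repeats shared with chromosome ends. A cell can lose the tip, degrade roughly 20 kb to such a repeat, and recombine with a copy oriented the same way relative to its telomere. It gains a new end and loses the target, so my best design could look dead despite the unique sequence. The evidence comes from chromosome II, which makes rescue here plausible but unproven.

I will therefore pilot active and catalytically dead Cas9, measuring cutting in the first hours by quantitative PCR across the target, normalized to an uncut locus. Efficient cutting with normal plating would rule out survival as my readout.

My preferred fix is a guide at an internal locus such as lys1, with essential genes on both sides and no nearby flanking direct repeats. Once I have confirmed that cutting there kills, I will divide illuminated by dark colony counts, then divide by the same ratio for a strain lacking the target. Lower values mean more activity.

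If I must keep this guide, I will insert a marker distal to its target, illuminate without selecting for the marker, recover colonies in the dark, and replica-plate. My score will be the fraction losing the marker minus that fraction in dark cultures. I will confirm loss by PCR, since subtelomeric markers can be silenced, and validate the ranking against direct cutting measurements.

If several designs saturate either readout, I will shorten or dim the illumination. Before blaming survivors on weak cutting or target mutation, I will map several by PCR at intervals over tens of kilobases inward and sequence their junctions.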